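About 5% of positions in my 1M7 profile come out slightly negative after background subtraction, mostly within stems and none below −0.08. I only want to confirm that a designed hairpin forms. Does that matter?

No, that doesn't matter for confirming your hairpin. Paired nucleotides barely react with 1M7, so in stems you are subtracting two nearly equal numbers, and noise will push some below zero. Assuming the usual normalized scale, where reactive positions are around 1, a value of −0.08 is effectively zero, and having 5% of positions slightly negative is ordinary.

What matters is the pattern across the hairpin:

- Both sides of the stem should be mostly below about 0.4. Some reactivity at the terminal pairs or beside a bulge or GU pair is normal.
- The loop should stand out from the stem, typically with some positions above about 0.7. Stable tetraloops can be much quieter, so one or two reactive nucleotides may be all you see.
- Any flanks designed to be single-stranded should be generally reactive, which shows that the quiet stem reflects protection rather than weak modification.

For a quick check, fold the full probed sequence, including any handles, in RNAstructure with your reactivities as restraints. The standard slope of 1.8 and intercept of −0.6 kcal/mol are fine. You can leave the small negatives in or set them to zero, but reserve −999 for missing data, such as primer sites, because those near-zero values are useful evidence of pairing. Run the partition function too, and look for probabilities above about 0.9 through the core of the stem.

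A designed hairpin will usually be predicted even without data, so also color the structure by reactivity and check the agreement by eye. You would only need a further experiment if a competing fold explained the profile equally well, in which case a stem-disrupting mutant and its compensatory rescue would distinguish them.

If you see two quiet arms around a reactive loop, plot the values as they are and report that the profile supports the designed hairpin.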